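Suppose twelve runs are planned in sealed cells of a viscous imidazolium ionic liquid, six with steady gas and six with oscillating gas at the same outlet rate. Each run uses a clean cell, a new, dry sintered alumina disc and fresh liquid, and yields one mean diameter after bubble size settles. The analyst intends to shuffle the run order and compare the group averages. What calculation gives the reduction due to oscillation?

Write the diameter from a run as d = m + h + e. Here m is the mean for its flow mode, h is any change inherited from earlier runs, and e covers variation between discs, days and images. Subtracting the group averages gives the difference in m, plus the difference in average h, plus noise.

The h term matters when a diffuser or liquid is reused after oscillation. In sealed cells of this kind, steady bubbles can then be about a third smaller, which narrows the apparent gap between modes.

Here each run begins with a new disc and fresh liquid in a clean cell. Nothing exposed to oscillation carries over, so h = 0. Shuffling also keeps gradual changes in the laboratory from systematically favoring either mode.

Let S and O be the averages of the steady and oscillatory run means, with sample variances vS and vO. The estimated difference is S − O, and its standard error is √(vS/6 + vO/6). Randomize as planned and report the percentage reduction as 100 × (S − O)/S.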